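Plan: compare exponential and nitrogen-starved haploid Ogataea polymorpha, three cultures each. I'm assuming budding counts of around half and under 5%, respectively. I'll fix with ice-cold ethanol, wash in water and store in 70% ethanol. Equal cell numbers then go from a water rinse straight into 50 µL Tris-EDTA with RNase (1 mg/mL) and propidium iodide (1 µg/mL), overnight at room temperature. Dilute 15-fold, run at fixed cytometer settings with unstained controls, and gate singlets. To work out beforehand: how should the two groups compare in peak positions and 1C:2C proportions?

Let's start with the biology. Budding begins at about the time of DNA replication, so our budding counts approximate the share of cells beyond G1. Nitrogen starvation changes that share without changing the size of the genome.

Could omitting protease distort things? Residual protein can broaden peaks and add background, but it would have to blur a twofold difference. Ethanol permeabilises the cells, and overnight incubation gives the dye time to enter and the RNase time to remove the main competing signal. We should expect modest broadening at most.

Could dye run short? We have roughly 75 pmol, against roughly 5 pmol of DNA binding sites per million cells. That is ample at ordinary cell numbers, and equal loading and dilution keep the groups comparable, provided we read them after similar delays.

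So we expect 1C and 2C peaks at approximately the same positions in both groups, with 2C near twice 1C. Smaller starved cells may sit slightly lower because they carry less background. Exponential cultures should be roughly half 1C and half S phase plus 2C, with any unseparated pairs adding a little to 2C. Starved cultures should be about 90–95% or more 1C, with only a small 2C peak.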